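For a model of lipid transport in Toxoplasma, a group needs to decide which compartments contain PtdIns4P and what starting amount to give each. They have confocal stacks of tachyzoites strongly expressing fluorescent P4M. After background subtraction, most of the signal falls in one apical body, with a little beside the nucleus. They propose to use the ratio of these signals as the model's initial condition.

Begin with how a compartment becomes fluorescent. For simple equilibrium binding, its signal S follows

S ∝ L × θ, where θ = P / (P + Kd).

Here L is accessible lipid, P is free probe concentration and θ is the fraction of lipid occupied. A signal ratio can reflect native amounts only if the probe leaves L unchanged.

However, only L × (1 − θ) remains for the parasite's own proteins. With a Kd near 4 nM, abundant P4M pushes θ towards one. This probably explains why dense granule cargo piles up in undersized apical vesicles, although the mechanism is inferred. The probe labels that pile, inflating the apical share.

The procedure follows from this dependence.

1. **Reduce occupancy.** Raise Kd by choosing GOLPH3, at about 3 µM, and keep expression low. Tandem domains should tighten binding, so avoid them.
2. **Find a readout that exists at P = 0.** GRA3 cargo staining serves, whereas growth stays normal despite clustering. Score GRA3 as dispersed, clustered or absent with probe, without probe and with a non-binding mutant such as P4M K568A. Use at least 50 vacuoles each in three replicates. The mutant's own fluorescence settles nothing, since its θ is near zero everywhere.
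3. **Find the acceptable range of P.** Bin cells by total fluorescence and retain bins whose cargo matches probe-free parasites.
4. **Identify each compartment.** Overlap with TgSORTLR indicates trans-Golgi. A bright, GRA3-rich body lacking TgSORTLR suggests induction. Record cell-cycle stage, because P4M relocates to the Golgi at division while the cluster remains.
5. **Test the consequence.** Trapped cargo should lower secretion, by roughly half. With fixed imaging settings, mean GRA3 intensity I and area A, calculate:

Secreted fraction = [(I_vacuole membrane − I_parasite nucleus) × A_vacuole membrane] / [(I_whole vacuole − I_background) × A_whole vacuole].

Undisturbed cells can justify Golgi/trans-Golgi and post-Golgi compartments in the model. They do not establish relative amounts, so treat that ratio as unknown and test a range.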